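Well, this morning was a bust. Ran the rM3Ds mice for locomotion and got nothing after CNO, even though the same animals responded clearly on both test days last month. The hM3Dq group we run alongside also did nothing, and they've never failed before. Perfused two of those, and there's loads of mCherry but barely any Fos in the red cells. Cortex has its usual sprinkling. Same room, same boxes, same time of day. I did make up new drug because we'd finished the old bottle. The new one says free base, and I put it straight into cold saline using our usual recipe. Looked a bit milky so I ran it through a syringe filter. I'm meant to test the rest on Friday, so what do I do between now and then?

You almost certainly filtered out the CNO. The free base dissolves poorly in cold saline, and your old bottle was probably the water-soluble salt.

Discard that batch. Dissolve the powder completely in DMSO at 10 mg/ml, then dilute 1:100 in room-temperature saline, giving 1 mg/kg at 10 ml/kg. Adjust to your usual dose, remembering that 1 mg of dihydrochloride equals about 0.82 mg of free base. Make it fresh, check it stays clear, and match the DMSO in your vehicle.

By Wednesday, test two remaining hM3Dq mice. If they respond, go ahead on Friday. If not, or if you'd rather avoid DMSO, get CNO dihydrochloride and repeat the check first. Log today as a failed drug preparation and retest those mice after 48 hours or more.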